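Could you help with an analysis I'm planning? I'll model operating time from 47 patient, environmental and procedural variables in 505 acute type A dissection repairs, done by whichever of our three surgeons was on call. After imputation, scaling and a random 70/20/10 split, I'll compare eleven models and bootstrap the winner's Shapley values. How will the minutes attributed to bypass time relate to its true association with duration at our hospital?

Bypass time is part of operating time, so each extra minute on bypass adds a minute to the operation if the other phases stay unchanged. Long runs also tend to accompany longer haemostasis. This strong, roughly linear relationship should be easy to learn from about 350 training cases.

One concern is that the three surgeons work at different speeds. An on-call rota makes surgeon largely independent of patient characteristics, although a slower surgeon could lengthen both bypass and the remaining phases. As a rough illustration, surgeon effects with a standard deviation of 15 minutes in each, perfectly aligned, against an overall bypass standard deviation of 50 minutes, would add only about 0.09 to a slope of around one or more. Much larger differences would be needed to change the picture. That contribution is also part of the association at this hospital, since these are the surgeons who operate there.

Overlap between predictors matters more for the exact number. If cross-clamp, cooling or circulatory arrest times are among the variables, the model may share credit between them and bypass. This could appreciably reduce the attribution relative to the unadjusted association, but is unlikely to erase it, because bypass covers more of the operation. Bootstrapping a fixed model's Shapley values would miss uncertainty in that sharing, so the model should be refitted in each resample.

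The attributed minutes should therefore track the real local association in direction and approximate scale, with bypass probably the leading predictor and somewhat less credit if overlapping times are included. Each Shapley value is a contribution relative to the average prediction, so the quantity to compare with a regression coefficient is the slope of those values against bypass time, likely around one minute per minute. It describes duration at this hospital without establishing how much time shortening bypass would save.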